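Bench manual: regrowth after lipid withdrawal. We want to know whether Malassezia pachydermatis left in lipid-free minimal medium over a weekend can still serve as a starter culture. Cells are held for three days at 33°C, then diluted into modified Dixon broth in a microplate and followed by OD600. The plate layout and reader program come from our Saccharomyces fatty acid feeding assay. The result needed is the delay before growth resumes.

The recovery medium is modified Dixon broth, which brings its own usable lipids. False negatives arise when starved Malassezia is offered single fatty acids in Brij-58, as in Saccharomyces recipes, and those assays need Tergitol NP-40 instead. Only the layout and program have been borrowed here, so run an ordinary growth curve in the usual broth.

1. Suspend colonies in water without Tween, since Tween would feed the cells during the holding period.
2. Hold about 5 million cells per ml in lipid-free minimal medium for three days, shaking at 33°C. Viability takes about a week to halve, so expect roughly three quarters to survive. That estimate rests on very few strains, and you can check yours by plating on Dixon agar before and after.
3. On the day of the run, prepare an unstarved suspension at the same density. It shows how much lag is normal for the strain.
4. Add 15 µl of either suspension to 135 µl of modified Dixon broth. Use replicate wells from independent cultures so that one unusual starter does not decide the answer.
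5. Include uninoculated broth, because the medium contributes to the reading and these wells also reveal contamination.
6. Set the program to 33°C with shaking, and measure hourly for 72 hours. This leaves time for a slow culture to recover.
7. Subtract the broth blank and examine any erratic wells under the microscope, as clumps distort optical density.
8. Choose one OD600 threshold early in the rise, and subtract the time at which unstarved cells cross it from the time at which held cells do. This gives the extra time to allow when scheduling work.

Expect held cells to resume growing in about a day. If they stay flat while the fresh cells grow, take that as poor recovery and use a fresh starter.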